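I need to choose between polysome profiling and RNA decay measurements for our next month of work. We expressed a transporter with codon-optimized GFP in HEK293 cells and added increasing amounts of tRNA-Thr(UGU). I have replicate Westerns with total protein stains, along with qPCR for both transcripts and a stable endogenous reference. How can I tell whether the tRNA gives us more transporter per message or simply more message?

The usual calculation divides transporter protein by GFP and then by transporter mRNA, but it assumes that GFP holds still. Expect GFP to rise here, even though it nearly lacks this tRNA's matching codon. If both proteins doubled while transporter mRNA stayed constant, you would calculate no gain per message and might abandon the right experiment.

Fix the protein denominator first.

1. Divide the transporter band by total lane protein, then by the same ratio at zero dose. Call this fold change P.
2. Calculate the transporter mRNA fold change, R, against your endogenous reference.
3. Calculate P/R for each independent transfection and average the values.
4. Repeat these steps for GFP as a separate outcome, ideally also in cells without the transporter.

A P/R reproducibly above one favors polysome profiling, which can support a translational explanation. If P and R rise together, examine RNA decay after checking that plasmid uptake is comparable. Both effects can occur at once, so more mRNA does not rule out better translation.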